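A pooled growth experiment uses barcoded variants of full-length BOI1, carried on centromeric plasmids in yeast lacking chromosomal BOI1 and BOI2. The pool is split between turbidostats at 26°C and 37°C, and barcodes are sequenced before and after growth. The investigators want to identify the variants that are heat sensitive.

Relative fitness is s(T) = ln(R_end/R_start)/t, where R is the variant-to-wild-type read ratio and t is time. Model this as s(T) = compensation(T) − damage(T). Both terms can increase with heat, so their difference can dip and recover. On plates, boi1 mutants can fail at 35°C yet grow at 37°C, possibly through increased PI(4,5)P2. Two endpoints cannot detect that dip, and a hotter vessel need not either.

Therefore, add a vessel at a measured 35°C. Keep variants with s near zero at 26°C and strongly negative at any warmer temperature. Retest them individually, retaining the centromeric plasmid.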